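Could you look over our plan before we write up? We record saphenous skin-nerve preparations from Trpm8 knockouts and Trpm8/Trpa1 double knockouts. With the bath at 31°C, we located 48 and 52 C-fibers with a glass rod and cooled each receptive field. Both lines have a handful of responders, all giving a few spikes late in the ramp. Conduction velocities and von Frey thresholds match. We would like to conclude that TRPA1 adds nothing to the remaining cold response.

A class that never appears among n units can still make up about 3/n of the population, or 6% here. A few vigorous cold fibers, even mechanosensitive ones, could therefore distinguish your lines without entering either sample. Matching velocities and von Frey thresholds cannot exclude them.

Add a separate ice search in both lines and wild types.

1. Raise the bath to 33–35°C and increase flow, since 31°C may hide fibers with warm thresholds.
2. Prepare filaments with C-fiber activity and one to five mechanical fields.
3. Move a 1 cm³ ice cube slowly just above the corium, never touching. Listen for brisk firing that ends soon after withdrawal.
4. Ring the spot, confirm one unit, rewarm, cool to about 7°C over 60 seconds, then test mechanically.
5. Log at least 100 filaments per knockout, including negatives.

Calculate percent responders from rod-found units only, because ice favors strong responders. Plot the samples separately, adding rod-found units at the warmer baseline. Counts will be small, so check any difference with a TRPA1 antagonist.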